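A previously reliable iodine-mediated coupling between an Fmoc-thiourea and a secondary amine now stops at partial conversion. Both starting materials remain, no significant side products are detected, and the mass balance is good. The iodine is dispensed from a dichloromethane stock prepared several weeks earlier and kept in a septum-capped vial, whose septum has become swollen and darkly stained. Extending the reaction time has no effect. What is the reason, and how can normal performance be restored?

The stock has most likely lost iodine, so you are adding less than you calculate. Iodine is volatile and is absorbed by and reacts with rubber, particularly once dichloromethane has swollen it, which explains the stained septum. Because iodine is consumed stoichiometrically in activating the thiourea, the coupling stops when it runs out. That leaves both starting materials intact, and extra time cannot help.

Replace the stock with one made that day from solid iodine and dry dichloromethane (0.1 M is 25.4 mg/mL), or weigh the solid directly. Allow time for it to dissolve fully, then use your original equivalents. Keep solutions in amber glass with a PTFE-lined screw cap, and don't judge their strength by eye, since even a badly depleted one looks dark.

The quickest confirmation is to add fresh iodine to a portion of the stalled mixture and check by TLC or LCMS after 15 to 30 minutes. If conversion resumes, rescue the rest with roughly one equivalent of iodine per equivalent of remaining thiourea, plus two of your usual base. Add it in portions to avoid a large excess. For a direct measurement, titrate the old stock against standard thiosulfate with aqueous potassium iodide and vigorous stirring, allowing two moles of thiosulfate per mole of iodine.

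If fresh iodine leaves the mixture coloured but still stalled, the next suspect is insufficient base. The reaction releases two equivalents of HI, which can protonate the amine and stop it coupling. Check the base charge and whether this batch of amine is a salt or carries acid from a deprotection, then add another one to two equivalents. Moisture is unlikely, because it should produce the urea, which you would have seen.

Should the batch still not move, wash with thiosulfate, recover both starting materials and rerun with fresh reagents. Avoid leaving it in base overnight, as the secondary amine will gradually remove the Fmoc group.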